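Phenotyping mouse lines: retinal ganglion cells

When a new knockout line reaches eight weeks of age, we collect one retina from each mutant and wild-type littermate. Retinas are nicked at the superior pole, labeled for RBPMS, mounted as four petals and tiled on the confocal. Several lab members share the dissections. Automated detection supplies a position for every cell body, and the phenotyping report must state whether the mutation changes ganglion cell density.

Above all, measure every mouse over the same piece of retina, defined from the optic disc and present in every mount. Ganglion cells thin out toward the margin, and each dissection loses a different amount of it. Using a mount's own outline makes a clipped retina seem denser while reducing its total, so either figure can invent or mask a phenotype.

1. Bring all images to one scale, locate the disc and trace the tissue without the relief cuts. Bare glass must not count as area.
2. Compute each tissue pixel's distance from the disc and angle from the nick. This gives all animals the same coordinates.
3. Group pixels into narrow concentric rings, sort by angle, remove the empty pixels in cuts, and set each ring out as a centered row with its cell counts. Cuts fall in different places and would otherwise erode the overlap. Leave holes and folds in position as missing data, since they represent retina you cannot read.
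4. Register the transformed masks of both genotypes at the disc and find their intersection. Separate regions for each genotype would restore the bias. If nicks are unreadable, approximate with the largest disc-centered radius that all mounts retain.
5. Divide each retina's count inside the intersection by the intersection's area. Test one value per mouse, because animals are the independent units.
6. Subtract each mask's area from the union of all masks and compare genotypes. The union approximates an intact retina, so this estimates lost tissue. Inspect the margins, because small eyes or shrinkage also produce small mounts.
7. Subtract the mean wild-type density map from each animal's map to reveal recurring local deficits.
8. Report restricted and whole-mount densities side by side, stating that the restricted value omits the periphery. The usual size of the bias is not well established, and this comparison shows how much it matters for your line.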